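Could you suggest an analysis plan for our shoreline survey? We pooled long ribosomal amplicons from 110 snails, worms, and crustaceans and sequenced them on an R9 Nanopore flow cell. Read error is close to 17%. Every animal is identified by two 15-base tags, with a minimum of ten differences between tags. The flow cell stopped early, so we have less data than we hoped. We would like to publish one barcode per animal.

Most people would first allow four tag edits to rescue reads, trusting the spacing and the consensus to absorb mistakes. With reads this noisy, however, damaged tags and chance matches can put animals in each other's bins. You might double or triple your counts while multiplying barcode errors by about ten.

I would accept only reads with both tags within two edits, handling primer tolerance separately. Apply length and quality filters, then list the animals with fewer than 30 reads. Give those one more pass at three edits. Rerun the ones that still miss, budgeting for 100 or more usable reads each.

Cluster every bin before you build and polish its barcode. Other survey animals suggest crossover, while amplified gut contents will survive even strict matching.

Treat my thresholds as starting points, since they come from limited testing. Try several tolerances and stay beneath any jump in wrong taxa. Finally, subsample a few deep bins repeatedly and score their consensuses against independent sequences. Where the error curve flattens tells you how deep the rerun should go.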